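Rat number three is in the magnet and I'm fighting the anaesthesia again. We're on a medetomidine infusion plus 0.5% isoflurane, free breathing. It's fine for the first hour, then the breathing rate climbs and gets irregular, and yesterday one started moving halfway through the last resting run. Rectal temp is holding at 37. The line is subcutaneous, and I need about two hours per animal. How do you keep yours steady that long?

Most likely the rat is getting light, as medetomidine sedation can wane at a constant infusion rate. If this one is lightening now, pause, raise isoflurane to 1.5 to 2% and check it before continuing.

1. Rule out poor delivery first. Check the dispensed volume and look for wet fur, kinks or a displaced needle. Prime the whole line, and consider a tail vein catheter if absorption seems erratic.
2. If delivery is fine, adjust the dose. A common regimen is 0.05 mg/kg as a bolus, then 0.1 mg/kg/h, halved for dexmedetomidine. Within your approved protocol, try raising the infusion by 50 to 100% at about 45 minutes, since subcutaneous changes act slowly. Alternatively, raise isoflurane to 0.75%.
3. Check the airway and comfort. Fast breathing with a rising heart rate and normal saturation suggests lightening, whereas laboured breathing or saturation below 90% suggests obstruction or hypoventilation. In that case, check the neck position and nose cone, supply about 30% oxygen, and take the rat out if it doesn't recover promptly. Tight ear bars can also rouse it.

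Put the key resting runs about 40 to 80 minutes after the bolus and anatomy last, when extra isoflurane matters little. Keep dose timing consistent across animals because depth changes connectivity. If two hours remains unreliable, discuss intubation and ventilation with your vet, and have atipamezole ready for recovery.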